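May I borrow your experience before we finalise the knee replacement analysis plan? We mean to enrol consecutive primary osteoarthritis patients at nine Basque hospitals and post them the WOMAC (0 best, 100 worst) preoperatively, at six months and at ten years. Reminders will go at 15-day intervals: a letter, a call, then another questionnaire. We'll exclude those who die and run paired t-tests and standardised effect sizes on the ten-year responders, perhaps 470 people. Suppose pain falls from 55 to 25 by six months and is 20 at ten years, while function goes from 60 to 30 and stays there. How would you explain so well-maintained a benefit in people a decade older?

Between enrolment and your final mean, patients leave by dying or by not replying. Excluding deaths makes this a result about ten-year survivors, which is reasonable if stated. Non-response deserves sizing, because those who stop replying may have been more impaired before surgery, leaving a healthier sample.

Pairing deals with much of that. Provided all three means come from the same people, losing those who started worse cannot manufacture a 30-point improvement or its persistence. Patients who start worse also tend to gain more points, so losing them needn't inflate the benefit. Unseen later deterioration matters more. As a rough illustration, if 30% of survivors failed to reply and scored 15 points worse at ten years, the survivor mean would be about 4.5 points worse than yours. That would turn the plateau into a slight decline while leaving most of the gain. Even halving the functional benefit would require them to average about 80, far worse than before surgery, which is implausible.

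Next, experience has to become a questionnaire score. Older people may attempt less, expect less or skip the demanding items, which can soften reported difficulty. That could contribute a few points, so I wouldn't make much of pain moving from 25 to 20, but it is unlikely to conceal the loss of a 30-point benefit.

The likeliest explanation is that the operation really is durable. It replaces the damaged joint surfaces responsible for much of the pain, most recovery occurs within six months, and well over 90% of implants typically remain unrevised at ten years. WOMAC asks about everyday tasks that the knee was limiting, so it need not track general ageing closely. Modest further recovery after six months, offset by later ageing, fits flat function alongside slightly better pain. Keep the plan, report it as sustained benefit among responding survivors, and show non-responders' baseline and six-month scores alongside.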